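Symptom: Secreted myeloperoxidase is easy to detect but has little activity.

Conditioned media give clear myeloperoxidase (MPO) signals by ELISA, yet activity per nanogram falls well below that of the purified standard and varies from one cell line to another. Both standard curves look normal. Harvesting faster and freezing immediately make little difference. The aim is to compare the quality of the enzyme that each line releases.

Hydrogen peroxide probably inactivated the MPO during culture. This damage is permanent, differs by line, and leaves the ELISA signal behind. Repeat the conditioning in light-shielded complete medium with catalase, renewed daily. The best dose is unsettled, so titrate from about 0.5 µM until every line plateaus. Add another 50 nM at collection. Immunocapture the MPO and wash before adding TMB, or catalase will consume the assay's peroxide. Divide by antigen measured in separate wells, and suspect the enzyme itself only if differences survive saturating catalase.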